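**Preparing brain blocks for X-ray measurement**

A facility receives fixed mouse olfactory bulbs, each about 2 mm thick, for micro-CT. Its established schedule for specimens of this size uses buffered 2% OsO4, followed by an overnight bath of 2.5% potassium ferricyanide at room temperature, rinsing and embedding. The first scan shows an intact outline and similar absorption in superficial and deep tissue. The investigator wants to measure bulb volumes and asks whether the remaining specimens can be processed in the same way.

The answer depends on which salt follows the osmium. A separate bath of ferrocyanide, the iron(II) salt, can remove bound osmium from the exterior of a thick specimen while the interior is still being treated. Very prolonged exposure at room temperature may also destroy the tissue. Its duration must therefore come from a validated protocol or from pilot samples examined at edge and core by electron microscopy.

This facility uses ferricyanide, the iron(III) salt, which is not known to cause that washout. The schedule is already established for the specimen size, and the first scan gives no reason to doubt it. The remaining bulbs should be processed as planned, with no additional timing series.

Scan every bulb with the same settings, confirm that stain has reached its centre, and separate tissue from resin using a consistent threshold. Multiply the number of tissue voxels by the voxel volume, and report the result as embedded volume, since processing changes dimensions. Membrane contrast would need its own assessment if the blocks were later used for electron microscopy.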